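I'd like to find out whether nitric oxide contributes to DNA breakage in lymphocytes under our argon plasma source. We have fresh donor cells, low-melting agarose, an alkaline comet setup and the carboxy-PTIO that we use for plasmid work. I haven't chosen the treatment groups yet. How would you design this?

You'll be inferring a cause from what a blocker prevents. That inference fails if the blocker creates the same damage, as chemicals can in living cells even when they leave purified DNA intact. Here, tails caused by the scavenger would look like tails it had failed to prevent, wrongly clearing nitric oxide.

Carboxy-PTIO alone can produce roughly 60% visual comet damage in lymphocytes, with no further rise under plasma. It appears harmless in some other laboratories' cells and assays, so begin by testing yours.

Treat unexposed, embedded cells with scavenger, solvent, buffer or a positive control, at the intended dose, time and temperature. If the scavenger raises damage above buffer, reduce the dose or incubation and reconfirm plasmid protection, or replace it. Once the baseline is clean, run scavenger and vehicle at zero and several nonsaturating exposures, in three independent experiments. Look for a normal starting value followed by a shallower rise, and confirm any such protection with a chemically unrelated scavenger.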